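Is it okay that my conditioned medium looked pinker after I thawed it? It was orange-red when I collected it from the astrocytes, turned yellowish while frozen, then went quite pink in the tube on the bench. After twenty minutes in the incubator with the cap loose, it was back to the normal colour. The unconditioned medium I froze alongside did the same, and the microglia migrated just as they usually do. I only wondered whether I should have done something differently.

Yes, that's fine, and you didn't need to do anything differently. The colours are just phenol red reporting reversible changes in pH.

Medium often turns yellow when frozen because the salts and buffers concentrate unevenly as ice forms. Once it thaws on the bench, CO2 escapes from the bicarbonate buffer, the pH rises and it goes pink. Back in the incubator, it takes up CO2 and returns to normal. Your unconditioned medium did the same, so the change has nothing to do with the astrocytes, and the usual microglial migration tells you the activity you care about survived.

Carry on letting it equilibrate with the cap loose until the colour returns, and mix it gently after thawing, because the solutes tend to settle into layers. If you'd like less of a swing, freeze single-use aliquots in tubes with little headspace, leaving some room for expansion, and keep them tightly capped until they go into the incubator. Freezing the control medium alongside is good practice, so keep doing that too.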